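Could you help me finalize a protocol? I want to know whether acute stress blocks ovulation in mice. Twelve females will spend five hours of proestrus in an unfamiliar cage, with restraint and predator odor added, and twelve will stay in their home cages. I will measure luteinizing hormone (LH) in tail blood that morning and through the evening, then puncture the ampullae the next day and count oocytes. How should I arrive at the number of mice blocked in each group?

Calling every mouse with flat LH and empty ampullae "blocked" could put an animal that ovulated into your blocked total. Most stressed mice without a detected surge have no oocytes anywhere in the oviduct, but an occasional one has them past the ampulla, where your puncture would miss them. This has been seen in very few animals of one strain, and your cohort may contain none. You can only find out by looking.

1. About 16 to 17 hours after the expected LH peak, remove both oviducts, each with its ovary and a little uterus. Collect the home-cage mice alongside, and confirm that they have swollen ampullae holding cumulus-enclosed oocytes.
2. Work in buffered saline. Puncture each swollen ampulla and count what comes out.
3. Whenever an ampulla is unswollen or empty, tease open that entire oviduct with fine needles. This is the step that protects your result. Write down how many oocytes you find and where, and flag any damaged oviduct.
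4. Assign each mouse to one of three classes: oocytes in the ampulla, oocytes further down, or none detected.
5. Make a separate call on the surge. A workable threshold is the mean of your proestrous morning LH values plus three standard deviations.

Do not let the hormone result decide which mice get searched. A stressed mouse occasionally has ampullary oocytes without a detected surge, or no oocytes with LH just over the threshold.

If you find oocytes further down, list those mice with their timing unconfirmed. They may have ovulated early, or ovulated on schedule and moved the oocytes along faster, and location cannot distinguish the two.

For your main figure, replace "blocked" with "no ovulation detected by collection," and count a mouse there only when both of her oviducts are empty from end to end.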